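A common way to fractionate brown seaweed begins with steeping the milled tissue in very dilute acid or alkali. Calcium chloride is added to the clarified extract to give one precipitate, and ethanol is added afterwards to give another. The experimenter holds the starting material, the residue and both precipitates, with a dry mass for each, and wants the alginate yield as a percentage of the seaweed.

Start from what the balance registers. Pellet mass P includes alginate, fucoidan, salts and anything else that settles. For dry seaweed mass S and alginate fraction f:

Yield (%) = 100 × P × f ÷ S.

Weighing alone assumes f = 1, inflating the answer by 1/f. Mild extractants leave most alginate in the wall while freeing fucoidan, so fucose can exceed mannuronic acid in the pellet. The inflation may be severalfold, perhaps tenfold or more. That range is poorly established, so f must be measured.

Alginate consists of mannuronic and guluronic acids. Hydrolyse washed pellet, determine their mass fractions M and G by anion-exchange chromatography, and correct each for recovery from a known alginate treated identically. Hydrolysis adds water, which a final factor removes:

f = 0.907 × (M + G).

Nothing guarantees that calcium captures all the alginate, so repeat this for the ethanol precipitate. Name both by their sugars, including fucose and glucose. Finally, conservation requires that their combined mass of each sugar cannot exceed its mass in the seaweed minus that in the residue.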